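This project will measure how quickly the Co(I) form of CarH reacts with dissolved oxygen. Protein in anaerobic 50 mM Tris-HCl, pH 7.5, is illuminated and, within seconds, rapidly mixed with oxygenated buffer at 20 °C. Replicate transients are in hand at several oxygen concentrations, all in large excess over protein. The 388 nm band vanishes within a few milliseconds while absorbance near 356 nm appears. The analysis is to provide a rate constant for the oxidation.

Buffer choice matters when CarH-bound Co(I) is held without oxygen for many minutes, because its slow conversion to Co(II) is faster in Tris than in phosphate. Here the reaction is over in milliseconds and gives Co(III). A route needing around an hour contributes negligibly, either during the transient or in the seconds before mixing. The Tris data will therefore be analysed directly, with no buffer exchange or comparison.

Points within the instrument's dead time will be discarded. Each remaining 388 nm trace will be fitted to A(t) = A∞ + ΔA·exp(−kt), and its residuals inspected. The rise near 356 nm will be fitted separately to check that Co(III) forms at the same rate. Conditions in which most of the amplitude is lost in the dead time will supply only a lower limit on k.

Mean k will be plotted against the oxygen concentration after mixing. If the plot is linear, its slope will be reported as the second-order rate constant, with a confidence interval and the buffer, concentration, pH and temperature.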